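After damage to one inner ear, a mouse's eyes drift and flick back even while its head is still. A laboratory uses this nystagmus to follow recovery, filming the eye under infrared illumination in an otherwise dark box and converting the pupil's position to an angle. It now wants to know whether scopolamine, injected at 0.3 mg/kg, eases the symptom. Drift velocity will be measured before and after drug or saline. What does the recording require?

The preparation follows from how the angle is obtained.

1. The software locates the pupil's center from its outline. In darkness, the pupil widens until the eyelids can hide its edge, so it must be kept small.

2. Two muscles set its size. The sphincter narrows it through muscarinic receptors, and the dilator widens it in response to noradrenaline.

3. The customary drop, pilocarpine, stimulates those muscarinic receptors. Injected scopolamine reaches the iris and blocks them, dilating the pupil within minutes and for an hour and a half or more. The customary drop is therefore undermined in precisely the animals of interest.

4. Extra pilocarpine or a switch to carbachol would still compete at the blocked receptor, with more risk of systemic effects.

5. The other muscle remains available. Brimonidine, an alpha-2 agonist, reduces noradrenaline release and so lessens the dilator's pull. Hence, add it to pilocarpine, using the commercial brimonidine 0.2%/timolol 0.5% mixture.

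6. Eye drops can be absorbed. If only drug-treated mice got the mixture, the group difference would contain its effects as well as scopolamine's. Hence, give both drops to every mouse at every recording, baselines included.

7. Support for the combination is practical experience without comparative pupil measurements, so pilot it in darkness under scopolamine. An unvalidated starting point is 1–2 μL of the mixture at injection and the same volume of 1–2% pilocarpine five minutes later, blotting the excess each time. Wait about 15 minutes, then record, ending within 90 minutes of injection. Settle on the lowest dose that keeps the outline trackable.

8. Equal drops need not produce equal pupils, so log diameter and correct the calibration for it.

9. Absorbed brimonidine may cause sedation, and timolol may slow the heart. Watch alertness and temperature, and check in saline animals whether drift differs between the combination and pilocarpine alone.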